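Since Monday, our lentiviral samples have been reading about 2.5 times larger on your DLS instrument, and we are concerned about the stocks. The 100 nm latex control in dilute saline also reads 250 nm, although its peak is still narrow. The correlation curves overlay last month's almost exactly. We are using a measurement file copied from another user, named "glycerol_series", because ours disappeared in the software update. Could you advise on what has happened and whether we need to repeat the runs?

Your stocks are very probably fine, and you should not need to repeat the runs. Unchanged correlation curves mean the particles are diffusing as before, and the same 2.5-fold shift in the latex points to the calculation settings in the copied file.

Check the dispersant viscosity first. Reported size is inversely proportional to the value entered, so about 0.36 mPa·s instead of 0.89 would explain your result. A true glycerol viscosity would make the particles read smaller, so despite the file's name, look for a mistyped value or the wrong solvent. If the viscosity is correct, compare the refractive index, temperature and scattering angle with a record from last month.

For dilute saline or PBS at 25 °C, use about 0.90 mPa·s and a refractive index of 1.33, allowing for higher viscosity if your viral buffer contains sucrose. Recalculate a copy of the latex record first. If it returns to about 100 nm, correct the viral records the same way, keeping the originals. Then save a method under your own name and confirm it with one fresh latex run.

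If all the settings match, or the latex still reads high in a newly built method, send us an old and a new raw record so we can check whether the update changed the instrument configuration.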